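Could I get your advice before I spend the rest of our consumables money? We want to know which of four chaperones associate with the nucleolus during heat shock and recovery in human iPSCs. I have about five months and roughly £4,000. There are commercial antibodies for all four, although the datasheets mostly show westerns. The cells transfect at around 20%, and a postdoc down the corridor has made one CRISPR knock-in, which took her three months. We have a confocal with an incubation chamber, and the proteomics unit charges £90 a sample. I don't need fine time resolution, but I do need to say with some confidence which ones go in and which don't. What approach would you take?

I would use immunofluorescence on the endogenous proteins. Fixed time points answer your question, and four knock-ins won't fit five months.

1. Spend about £1,600 on the antibodies and six weeks validating them by knockdown, comparing formaldehyde and methanol fixation. Test heated cells too, as some chaperones are barely expressed otherwise. Make GFP fusions meanwhile, keeping the epitopes but removing any mitochondrial or ER targeting sequence.
2. Fix untreated cells, cells after 30 to 60 minutes at 42°C, and cells after one, three and six hours of recovery. Co-stain for fibrillarin, with HSP70 as a positive control.
3. Measure nucleolar to nucleoplasmic intensity in three independent experiments.
4. From the first experiment, stain transiently expressed fusions with the same chaperone antibodies and a far-red secondary. An antibody can work elsewhere yet miss its target inside nuclear bodies, and fibrillarin or HSP70 staining won't reveal whether yours do. Trust a negative only if the antibody tracks nucleolar GFP. Otherwise call it undetermined, since a fusion alone doesn't establish where the endogenous protein goes. Your 20% efficiency is plenty for imaging dim cells.

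Keep £1,000 for unresolved calls, which could go towards one knock-in, started by month two, or cover nine proteomics samples of isolated nucleoli, although heat-induced aggregates can contaminate those preparations.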